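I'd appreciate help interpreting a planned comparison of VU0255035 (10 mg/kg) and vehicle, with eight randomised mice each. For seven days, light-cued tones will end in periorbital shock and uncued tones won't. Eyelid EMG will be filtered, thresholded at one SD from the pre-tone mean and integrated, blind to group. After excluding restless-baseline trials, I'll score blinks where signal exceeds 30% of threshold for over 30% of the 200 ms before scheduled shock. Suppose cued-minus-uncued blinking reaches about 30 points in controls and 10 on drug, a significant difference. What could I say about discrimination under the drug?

The scoring rule requires more than 60 ms of activity within a 200 ms window. A conditioned eyelid contraction typically lasts roughly 100 ms or more and rises well above resting EMG, whereas isolated spikes last a few milliseconds. Roughly Gaussian noise exceeds its mean by one SD about 16% of the time, or some 30 ms per window, and requiring the thresholded signal to clear a further margin reduces that. Real responses should therefore usually pass and quiet baseline usually fail. The window also closes before the shock, so neither its artefact nor the reflex blink can inflate cued scores.

The cutoffs could still distort the comparison by missing small blinks or counting noise. However, the same rule applies to both trial types, so a shared error rate compresses a difference without creating one. The observed gap is approximately the true gap multiplied by the detection rate minus the false-positive rate. If controls had illustrative rates of 90% and 10%, turning 30 points into 10 through scoring alone would require detection on drug to fall to about 37%, or false positives to rise above 60%. Such changes would be conspicuous as feeble EMG responses or very noisy records. Blind scoring, a threshold scaled to baseline and exclusion of restless trials make a scoring artefact of that size unlikely. A floor or ceiling could likewise squeeze the gap, but only if treated mice blinked on very few or nearly all trials, which the separate rates will show.

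The result would support saying that VU0255035 impaired discrimination between cued and uncued tones, reducing it to about a third of the control level, consistent with a contribution from M1 receptors. It would not show that discrimination was abolished, since the remaining 10 points may be real. Reporting cued and uncued rates separately will show whether the loss came from fewer cued blinks or more uncued ones. With drug present during training, the claim should concern discrimination under treatment, without separating its acquisition from its expression.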